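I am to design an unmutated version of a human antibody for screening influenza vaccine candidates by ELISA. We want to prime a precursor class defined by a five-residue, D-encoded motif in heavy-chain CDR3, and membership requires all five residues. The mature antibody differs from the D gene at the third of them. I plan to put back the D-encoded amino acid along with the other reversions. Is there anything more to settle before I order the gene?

What I need is a construct that resembles the B cells we hope to prime, so I should ask whether those cells could carry something else at this position.

At an ambiguous junction position, they could. Everyone makes their own junctions, and the amino acid seen most often in unexposed people can match neither the D gene nor the mature antibody. That is known for one position in loops resembling that of the HIV antibody PG9. If my residue lay at the uncertain edge of the D segment, I would leave it open in a search of several unexposed donors' repertoires and count what filled it.

But mine is the third of five in the motif that defines the class. Every qualifying precursor has the D-encoded residue there, and a sequence with anything else would fall outside our target population. Counting qualifying sequences could only give me back my own definition.

I will restore the D-encoded residue, order the gene and set up the ELISA as planned.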